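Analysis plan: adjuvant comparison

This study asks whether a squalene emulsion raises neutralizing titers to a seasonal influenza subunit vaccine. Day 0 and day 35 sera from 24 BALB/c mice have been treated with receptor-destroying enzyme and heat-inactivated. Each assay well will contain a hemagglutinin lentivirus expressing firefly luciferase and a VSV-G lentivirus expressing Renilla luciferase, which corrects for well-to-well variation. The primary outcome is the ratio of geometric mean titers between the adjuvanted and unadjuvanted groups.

VSV-G will serve as the internal standard. Such a standard biases titers downward when serum inhibits it, as ferret serum can even after these treatments. These samples come from mice, for which VSV-G is a reasonable choice, so the conventional normalization will be used.

Background from virus-free wells will be subtracted from each luciferase channel. The firefly signal will then be divided by the Renilla signal in each well. Percent infectivity will be 100 times this ratio divided by the mean ratio in that plate's no-serum wells. Routine plate review will cover replicate agreement and the steadiness of the Renilla signal across dilutions.

A four-parameter logistic curve will be fitted for each serum, and the reciprocal dilution giving 50% infectivity will be reported as its titer. Sera that never reach that level will be recorded as below the assay limit. Day 0 samples will establish baseline activity.

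Day 35 titers will be compared on the log scale, with the mouse as the unit of analysis. The back-transformed difference will be reported with its 95% confidence interval.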